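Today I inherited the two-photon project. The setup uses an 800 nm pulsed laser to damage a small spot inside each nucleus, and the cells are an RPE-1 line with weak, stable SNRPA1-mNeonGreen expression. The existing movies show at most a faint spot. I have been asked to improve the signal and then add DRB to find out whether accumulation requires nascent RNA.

My first impulse is to raise the power, but extra lesions will help little if nearly all the protein is working in spliceosomes. A spot draws on free molecules just as a stripe does. By stopping transcription, DRB could release those molecules and actually brighten the spot.

I'll hold the laser settings fixed and vary supply. I need dishes given vehicle, 50 μM DRB or 100 nM spliceostatin A, plus transfected cells two to four times brighter before damage. An hour of drug will do, as a full day could deplete repair proteins such as RAD51.

I'll record from the moment of damage, subtract background, and divide the spot's fold change by that of the nucleus. Unirradiated spots will define noise, and the tag alone should not accumulate.

If all three interventions lift the ratio above one, I'll suspect a small free pool, without claiming that native SNRPA1 normally gathers there. The evidence comes from one other cell type, so I'll also photobleach undamaged nuclei, expecting faster recovery after treatment. Faster recovery with weaker recruitment would instead favor transcription-dependent sites.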